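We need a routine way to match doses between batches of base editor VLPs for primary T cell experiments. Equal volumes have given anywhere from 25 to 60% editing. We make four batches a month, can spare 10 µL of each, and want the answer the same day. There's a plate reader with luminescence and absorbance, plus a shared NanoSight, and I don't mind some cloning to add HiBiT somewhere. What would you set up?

I'd put HiBiT on the editor, run a lytic assay on every batch, and dose against a frozen reference batch of known potency in T cells. That takes under an hour and measures cargo, which can vary considerably per particle.

Put the tag on the editor's C terminus with a short flexible linker, so it stays with the editor after cleavage from Gag. Check once that tagged and untagged versions edit equally well.

- Freeze a good batch in single-use aliquots at -80 °C and include it on every plate, because raw RLU drift between days.
- Dilute 2 µL of each batch in PBS with 0.1% BSA, starting at 1:100, 1:1,000 and 1:10,000.
- Mix 25 µL with 25 µL of lytic reagent in triplicate in a solid white plate, shake, and read after ten minutes. Leave empty wells beside bright samples.
- Include buffer and, during setup, untagged VLPs at matched p30 as blanks. MMLV particles with VSV-G can give some signal without a tag, which you can ignore if your batches read around a hundredfold higher. Purified HiBiT control protein lets you track the reference's signal over time.
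- Use dilutions in the linear range and scale the volume accordingly. A batch reading half the reference needs twice the volume.

Keep purification and freeze-thaw history identical, because free editor also gives signal. A parallel reading with LgBiT and substrate but no detergent estimates how much is outside intact particles.

Before relying on it, titrate three or four batches at four doses on one donor's cells, with the same activation timing. The editing curves should roughly overlap when plotted against HiBiT dose. Some of your 25 to 60% spread may be donor variation, so keep a reference arm in important experiments.

HiBiT on the editor cannot see guide loading or envelope activity. If matched batches still differ, check guide by RT-qPCR and envelope by blot, or use an editing titration in a cell line, which takes several days.

If you use VSV-G, you could tag that instead and scale volumes the same way, though this measures envelope rather than cargo. A Cas9 ELISA is the best same-day alternative for untagged batches, while a p30 ELISA only measures capsid. I'd keep the NanoSight for spotting aggregation, since it counts vesicles too.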